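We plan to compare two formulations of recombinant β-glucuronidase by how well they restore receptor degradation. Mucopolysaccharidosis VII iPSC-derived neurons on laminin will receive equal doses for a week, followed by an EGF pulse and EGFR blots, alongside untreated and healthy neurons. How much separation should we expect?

You are measuring repair through one marker of a branching process. A treatment can only restore what was impaired, so a marker on a spared branch stays unchanged however well the treatment works.

Expect little or no separation, which could make two good formulations look inactive. The evidence is narrow, but EGFR degradation in these neurons appears normal with or without enzyme. The coxsackievirus and adenovirus receptor (CAR), by contrast, persists until enzyme is supplied, probably owing to its entry through lipid rafts.

Because the defect is cargo-selective, compare the formulations on CAR, keeping EGFR alongside. Don't substitute progenitors, which lack the defect. Apply recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, then blot after 0, 0.5 and 2 hours in ligand-free medium at 37°C. Adjust until healthy neurons clearly lose CAR, and score how far each formulation closes the gap between untreated and healthy cells.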